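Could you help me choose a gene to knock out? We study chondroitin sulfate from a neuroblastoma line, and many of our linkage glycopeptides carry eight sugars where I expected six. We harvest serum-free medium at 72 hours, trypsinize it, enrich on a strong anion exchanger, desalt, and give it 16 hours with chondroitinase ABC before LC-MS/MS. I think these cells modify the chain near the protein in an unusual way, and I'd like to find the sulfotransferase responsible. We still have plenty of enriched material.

Digest some of that material with a nuclease before adding chondroitinase, and hold off on ordering guides. Your column also concentrates nucleic acids from the medium. They can inhibit the lyase enough to leave mostly eight-sugar stubs after 16 hours, so there may be no gene to find.

1. Split a desalted portion into two tubes of 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Put benzonase in one, and hold both at 37 °C for two hours.
2. If your earlier digest was rich in nonsulfated oligosaccharides, match their fragmentation against hyaluronan and chondroitin standards. Hyaluronan is a weaker suspect, but if it is present, give both tubes Streptomyces hyaluronidase. Use 300 mU for 20 µg of glycosaminoglycan every hour for four hours, and leave them overnight.
3. Inactivate by heating, wash on an ultrafilter to clear the fragments, and then run your usual lyase digestion.
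4. Set the serine modification to 993.2809 + 379.1115n + 79.9568s Da, with s sulfates and n extra disaccharides from zero to four. Permit sialic acid at 291.0954 Da, and keep the forms whose spectra hold up.
5. Compare the tubes by total intensity per stub length, counting all charge states, adducts and sulfate losses.
6. Examine the released sugars in negative mode. The m/z 458.06 trace shows both monosulfated disaccharides (singly charged) and disulfated tetrasaccharides (doubly charged). You want tetrasaccharides under about 1% of products, with nothing larger.

This inhibition hasn't been widely characterized, particularly in tryptic preparations, so let your own tubes decide. If nuclease shifts the signal to hexasaccharides, adopt it routinely and drop the knockout. If octasaccharides persist although digestion is otherwise complete, characterize their sulfation and use that to choose candidates.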